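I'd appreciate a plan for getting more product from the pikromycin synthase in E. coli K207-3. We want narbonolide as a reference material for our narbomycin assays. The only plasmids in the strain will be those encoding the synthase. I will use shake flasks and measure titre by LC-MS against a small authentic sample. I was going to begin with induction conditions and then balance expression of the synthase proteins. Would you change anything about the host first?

No, start as you propose. The reason to edit this host first arises when it also carries the desosamine operon. That addition can take molar output down by a factor of about 30 despite complete glycosylation, and deleting host pathways that use the same TDP-sugar precursor recovers part of the loss. Your plasmids encode only the synthase, so the cells make neither desosamine nor narbomycin, and that loss cannot occur.

Here is how I would proceed.

1. Confirm the product. Match its retention time and fragmentation to your authentic narbonolide. If the synthase closes the wrong ring, correct that before trying to raise output.

2. Make the assay quantitative. Prepare a calibration curve in extract from a nonproducing culture, and spike some of that culture before extraction to determine recovery.

3. Establish a baseline. Grow at least three independent transformants with the usual antibiotics and propionate feed, recording titre and cell density at several harvest times.

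4. If there is little or no product, troubleshoot the synthase. Verify the plasmids, check that they are retained, and look for soluble, full-length protein from each gene.

5. Once production is reliable, vary inducer concentration and the temperature after induction. These large proteins often fold better in cool cultures, so the strongest induction may not give the most product.

6. Under the best conditions, try a range of propionate concentrations, since this strain uses propionate to supply the synthase with methylmalonyl-CoA. Watch growth as well as titre.

7. Balance the synthase proteins by changing promoters or ribosome binding sites, beginning with any that is poorly expressed. Include the starting strain in each batch, and rank variants by narbonolide per litre.

8. Repeat the best combination from fresh transformants. Then divide the amount you need by its titre, allow for purification losses, and grow that volume to prepare your reference material.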